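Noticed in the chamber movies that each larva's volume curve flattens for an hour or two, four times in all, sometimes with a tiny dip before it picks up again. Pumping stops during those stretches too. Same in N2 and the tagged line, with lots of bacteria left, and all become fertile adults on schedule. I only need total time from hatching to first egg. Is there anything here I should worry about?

No, that's normal. The four plateaus are lethargus, the quiet period before each larval molt, when worms stop pumping and growth pauses. An hour or two is typical, and the tiny dip can come from not feeding or from posture affecting the volume estimate.

Keep the pauses in your total, since they're part of development, and simply score from hatching to the first frame with a laid egg. Hold the temperature steady and run both strains side by side, because even a degree shifts the timing noticeably. If you ever do see a difference between groups, those plateaus will let you work out which larval stage is responsible from the movies you already have.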